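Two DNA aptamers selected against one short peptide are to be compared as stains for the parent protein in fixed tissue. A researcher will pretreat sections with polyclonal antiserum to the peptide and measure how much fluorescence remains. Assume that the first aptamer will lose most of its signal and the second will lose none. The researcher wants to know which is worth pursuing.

**Would this outcome justify abandoning the second aptamer?**

It would not. The first aptamer's loss supports target recognition, but antibodies can cover one site and spare another within about 15 residues. Escape from blocking is known for a conserved PTEN peptide with rabbit antiserum in fixed mouse cerebellum, where a spared site is the likely cause. In another system, that explanation needs checking.

**How can the researcher find out whether a site is spared?**

The aptamer should be tested on peptide held by the blocking antibodies. Collect those antibodies on protein A beads, prepare matching pre-immune beads, and wash both. Split each batch, incubating one half for an hour with 3 µM peptide and the other without. After three washes, add 1 µM aptamer for an hour. Run the first aptamer in separate tubes, where it should remain near background. Wash three more times, release the DNA with 0.15 M NaOH, and neutralise with equimolar HCl.

Measure replicates by real-time PCR against a standard curve. Enrichment equals copies with peptide divided by copies without. An open site can yield roughly 20-fold, but what counts is dependence on both peptide and immune antibody. If there is no enrichment, confirm that peptide was captured and regard specificity as unsettled.

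**Would enrichment prove that the tissue stain is specific?**

No, because the aptamer might also bind something else in the section. Pre-incubate it at 250 nM with a 50-fold molar excess of recombinant target, and stain with the whole mixture. Its signal should decline while an unrelated aptamer's holds steady. Then perform an aptamer pull-down from homogenate and blot with an antibody to the target, again including the unrelated control. Neither test excludes additional targets, and soluble protein would sequester a cross-reactive aptamer too. Knockout tissue is the stronger test and should be used if available.

The researcher should pursue both aptamers and let these tests decide the second one's fate.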